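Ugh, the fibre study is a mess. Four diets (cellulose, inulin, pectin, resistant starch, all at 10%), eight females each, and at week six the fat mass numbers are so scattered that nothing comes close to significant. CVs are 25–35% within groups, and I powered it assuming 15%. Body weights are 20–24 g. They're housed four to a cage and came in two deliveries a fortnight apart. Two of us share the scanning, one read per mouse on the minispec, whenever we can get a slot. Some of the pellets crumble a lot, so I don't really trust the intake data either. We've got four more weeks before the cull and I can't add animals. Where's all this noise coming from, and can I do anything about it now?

My best bet is real variation between mice and deliveries, compounded by inconsistent scanning. Females this size often carry only 2–3 g of fat, so a few tenths of a gram matter, and 15% was optimistic. You can still reduce the noise, in this order:

1. Plot fat by delivery, cage, operator and scan time. If deliveries separate, include delivery as a block, and use baseline fat or starting weight as a covariate. If diets weren't represented in both deliveries, some comparisons will be confounded.

2. Test repeatability this week. Have both operators scan the same six mice three times, repositioning between reads. Scatter above roughly 5–10% within a mouse points to technique or the instrument, while a consistent offset points to the operator. Tight repeats mean the spread lies mainly in the animals.

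3. Standardise the remaining scans. Book a fixed weekly slot, run the QC standard, use one operator, mix the diet order and average three reads. Fixed timing limits variation in gut fill, although fermentable fibres enlarge the caecum and may still bias readings.

4. Check the food and cages. Crumbling may restrict access, so replace pellets twice weekly, and check light mice for bad teeth. Measure intake over three days, sieving and weighing the spillage, and treat the earlier figures as unreliable. Don't regroup the mice.

5. Make the cull count. Have one blinded person weigh gonadal, inguinal and retroperitoneal pads, plus the full and empty caecum, and save plasma for leptin. These give you evidence independent of the scanner.

Write down the analysis now, with cage as a random effect, since you have only two cages per diet. If it suits your hypothesis, compare the three fermentable fibres together against cellulose, disclosing that you chose this midway.

At a CV of 30%, eight per group detects only differences of about 45%, even before cage effects. Report effect sizes with confidence intervals, because a nonsignificant result won't rule out a useful effect.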